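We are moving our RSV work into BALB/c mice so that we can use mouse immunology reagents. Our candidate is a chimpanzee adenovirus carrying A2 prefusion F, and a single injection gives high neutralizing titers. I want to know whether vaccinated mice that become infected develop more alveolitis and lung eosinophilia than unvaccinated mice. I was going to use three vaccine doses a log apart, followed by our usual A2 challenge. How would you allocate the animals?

Infected, antibody-positive lungs arise when a vaccine primes an animal but falls short of stopping the challenge virus. With a potent vector and a matched strain, that gap can almost vanish. Dilution then gives you protected responders and infected nonresponders, and extra inoculum is liable just to inflame the lungs.

I would open the gap by using a subgroup B strain at its ordinary inoculum together with borderline vaccination. Strong doses will probably cross-protect.

For Ad26 in cotton rats, the working combination is 2×10⁵ to 6×10⁵ particles and 10⁵ pfu of B Wash 18537. Those amounts aren't established for your vector or for mice. First confirm that your B strain replicates adequately in unvaccinated mice. Then titrate the vaccine in two- to threefold steps until about three in four seroconvert, and challenge those pilot animals.

Divide your required number of infected responders by the fraction obtained, and add spares. Keep a protective-dose arm. Analyze infected responders, infected nonresponders and protected responders individually against mock, previously infected and formalin-inactivated vaccine groups, after verifying that the last shows significantly enhanced alveolitis.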